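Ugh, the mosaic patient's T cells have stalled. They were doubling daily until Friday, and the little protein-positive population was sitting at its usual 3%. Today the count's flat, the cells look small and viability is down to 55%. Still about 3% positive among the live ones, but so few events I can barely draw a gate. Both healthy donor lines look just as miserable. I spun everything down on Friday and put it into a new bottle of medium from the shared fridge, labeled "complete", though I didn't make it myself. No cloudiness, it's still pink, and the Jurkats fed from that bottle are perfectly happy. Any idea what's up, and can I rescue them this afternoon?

My bet is that the new bottle has no IL-2. "Complete" usually means serum, glutamine and antibiotics, which is all Jurkats need, whereas expanded primary T cells shrink and die within a few days without cytokine. All three lines crashing after the same medium change fits nicely, and at 55% viability you have a decent chance of rescuing them.

This afternoon, spin them at 300 g for five minutes and resuspend in warm medium you've made yourself, with a fresh aliquot of IL-2 at your usual dose, or 100 IU/mL. If they normally get IL-7 and IL-15, restore those. Plate at about 1 million live cells per mL, moving to smaller wells or a round-bottom 96-well plate if necessary. Skip dead-cell removal for now, since you can't afford the losses, and hold off on restimulation, which can kill starved cells.

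To confirm it, ask whoever made the bottle, and put some healthy donor cells into the suspect medium with and without IL-2, alongside your fresh medium. They should enlarge and start clustering within two days, with counts following later. If only the fresh medium works, suspect a different serum lot or a missing supplement. If nothing works and they're two weeks or more past activation, they may also be due for restimulation. Try CD3/CD28 beads on part of the culture, at about one bead per two or three cells, with IL-2. If viability keeps falling, thaw an earlier vial.

The steady 3% suggests you haven't selectively lost the positive population, though it's a rough estimate with so few events. Don't spend more patient cells on staining until they're growing, then collect at least 5,000 live cells for about 150 positives. Top up IL-2 every two to three days, and freeze a backup once they've recovered.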